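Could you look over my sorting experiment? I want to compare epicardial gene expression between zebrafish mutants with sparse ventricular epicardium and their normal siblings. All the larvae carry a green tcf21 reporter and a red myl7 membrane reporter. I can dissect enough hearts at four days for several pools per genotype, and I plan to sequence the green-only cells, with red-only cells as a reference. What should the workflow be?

The most important change is to find out where the cells with both colors sit before you discard them. With tcf21:NLS-EGFP and myl7:mCherry-CAAX at this age, part of the ventricular epicardium is faintly red. Taking only green cells depletes the region your mutation affects and probably favors the outflow tract. That region can behave quite differently: loss of tcf21 or wt1a reduces ventricular coverage while apparently sparing it.

1. Image intact hearts of each genotype at the sorting age. Make the confocal sensitive enough for faint red, and score individual planes, since projections merge epicardium with muscle. Tally green-only and dual-color cells by region. Support for this effect is limited to one reporter pair and stage, and its cause is unknown, so this is your test of whether it applies.
2. At the sorter, establish boundaries with unlabeled and single-reporter hearts. Examine red intensity throughout the live, green singlets.
3. If imaging places the dual-color cells in the epicardium, include them. Your cardiomyocyte reference should be red and lack green. If epicardial cells show no red, your original gate is fine.
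4. Work out what exclusion would cost. For V ventricular and O outflow tract cells, losing a fraction f of the former moves the outflow tract share from O/(O+V) to O/[O+(1−f)V], given equal recovery.
5. Keep regional composition comparable. Your mutants already have a smaller V, which can masquerade as altered expression. Trim off outflow tracts before dissociation if you want ventricle alone, and match ventricular coverage where you can. Matching favors milder mutants, so confirm that those chosen still have the phenotype.
6. Log each pool's dual-color fraction and compare it with your images.
7. Since true doublets can still get through, check that epicardial libraries have more postnb, wt1a and aldh1a2, and much less sarcomeric RNA, than the reference. Those markers establish cell identity, but they cannot tell you whether the regions are balanced.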